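A heat-set pea protein gel that crushes more easily with added calcium seems to have a weaker network. But calcium thickens the starting suspension, trapping air that expands on heating. The softness probably comes from holes.

Among Arabidopsis families infected with a wilt fungus, the least stunted look resistant, yet can be the most colonised. The link is probably development time, since fast families tend both to keep their height and to harbour more fungus. Each score apparently responds to something besides its intended target.

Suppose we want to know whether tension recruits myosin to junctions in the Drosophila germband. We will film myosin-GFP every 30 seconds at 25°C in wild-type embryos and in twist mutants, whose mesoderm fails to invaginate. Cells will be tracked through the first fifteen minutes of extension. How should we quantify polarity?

These groups differ in geometry as well as in the force under test, and any score sensitive to both will credit one with the other's effect. Here the counterpart of air or development time is junction alignment. Invagination can turn myosin-rich junctions towards the dorsoventral axis, so a score tied to body axes may favour the wild type without any extra recruitment. Results differ between laboratories, so check this in your movies.

Unlike trapped air, alignment can be removed by calculation. For each cell and frame, fit junction intensity to I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis. Calculate the unprojected amplitude, A = √(a² + b²), before averaging. Test recruitment by comparing A and its rate of change, with embryos as replicates, and compare the enriched junctions' orientation separately.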